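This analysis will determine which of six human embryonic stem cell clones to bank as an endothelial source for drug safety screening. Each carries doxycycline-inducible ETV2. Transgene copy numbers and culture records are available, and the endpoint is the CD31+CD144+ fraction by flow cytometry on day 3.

These fractions arise from the induction medium as well as the clone. LaSR or added insulin can make a good clone look poor, so ranking across media would mislead. We will therefore rank only cultures seeded at 100,000–300,000 cells/cm² and induced near confluence for three days in plain, insulin-free DMEM/F12 with 1 µg/mL doxycycline, anticipating purity above 90%. Cell loss alone will not disqualify a clone, because expansion follows. Since findings vary among laboratories, we will verify the medium choice with parallel LaSR wells.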